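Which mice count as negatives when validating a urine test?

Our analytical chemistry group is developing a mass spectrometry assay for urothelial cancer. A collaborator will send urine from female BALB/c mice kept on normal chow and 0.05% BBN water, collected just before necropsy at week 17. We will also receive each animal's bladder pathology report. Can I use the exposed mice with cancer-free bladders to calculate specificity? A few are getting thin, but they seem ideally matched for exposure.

Most of those supposed negatives will probably have cancer. With that strain, sex and regimen, close to nine in ten evaluable mice develop carcinoma of the renal pelvis or ureter by 17–20 weeks, whereas only a small minority have it in the bladder. Urine passes those tumors too, so correct detections would be scored as false positives.

Ask your collaborator now to section both renal pelves, both complete ureters and the bladder, however normal they look. Label a mouse positive if any site has carcinoma, and report sensitivity by site. Calculate specificity as test-negative, cancer-free mice divided by all cancer-free mice. Few exposed animals will qualify, so add untreated controls and report them separately.

The thin mice need prompt veterinary review. Invasive upper tract cancer is the leading explanation, provided histology confirms it and drinking stayed normal. Expect some early deaths, collect their tissues too, and label unexamined animals as unknown.

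Avoid switching to purified feed to simplify your spectra, as that can change the tumor site. These rates are not widely replicated, so check them against your first necropsies.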